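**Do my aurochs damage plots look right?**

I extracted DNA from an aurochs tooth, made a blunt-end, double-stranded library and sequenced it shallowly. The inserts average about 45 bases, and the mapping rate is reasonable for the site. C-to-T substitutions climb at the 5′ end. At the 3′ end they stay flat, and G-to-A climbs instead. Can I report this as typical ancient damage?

**Best answer**

Yes. Missing 3′ C-to-T is a worry in single-stranded libraries, which should show it at both ends. There, destroying uracil-containing adaptor dimers with uracil-DNA glycosylase and APE 1 can erase the 3′ signal while yield and mapping look fine. The remedy is to replace the adaptor's uracil with a dSpacer and drop the enzymes.

Your library, however, is double-stranded. End repair removes 3′ overhangs and fills in opposite 5′ overhangs, placing A across from uracil. That produces exactly the pattern you see, so report it as planned.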